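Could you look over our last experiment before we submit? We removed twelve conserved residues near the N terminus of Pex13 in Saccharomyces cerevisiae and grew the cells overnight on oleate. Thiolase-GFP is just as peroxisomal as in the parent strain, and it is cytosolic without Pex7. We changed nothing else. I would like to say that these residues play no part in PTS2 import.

Hold that claim, because yeast's surplus Pex7 can hide defective transport. First, lower Pex7 about tenfold in parent and mutant using a tetracycline riboswitch. Blot to confirm similar levels, and repress less if the parent's import slips. Then remeasure thiolase's peroxisome-to-cytosol ratio alongside a PTS1 control. A thiolase-specific drop in the mutant means the residues are required when Pex7 is limiting. Also compare pelleted with total Pex7 at native expression, since buildup with organelles suggests trapping. Your current data support only "no defect detected at native Pex7 levels."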